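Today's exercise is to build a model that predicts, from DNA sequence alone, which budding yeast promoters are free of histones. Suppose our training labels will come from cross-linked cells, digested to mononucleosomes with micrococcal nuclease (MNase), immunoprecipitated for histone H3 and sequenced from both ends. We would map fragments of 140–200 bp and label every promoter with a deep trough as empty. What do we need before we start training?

We need better labels. In cross-linked budding yeast, many apparently empty promoters yield short, histone-associated fragments after light digestion. Our size window excludes them, and pooling all lengths swamps them, so the model would learn our mistakes. Add a very light digest with at most a tenth as much MNase, immunoprecipitate H3, keep the small DNA and sequence deeply. Normalize fragments under 140 bp to their own total and plot them around transcription start sites. Wherever they peak inside a trough, relabel that promoter as histone-associated, and then train.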